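How do we know who left an ancient dropping? Archaeologists often rely on its sterols and bile acids, yet specimens with a human profile can contain abundant dog DNA, possibly because dogs ate human food or faeces. Trusting the chemistry alone risks assigning a dog's parasites to people.

A signature identifies its source only if nothing else in that setting can leave it.

**Exercise**

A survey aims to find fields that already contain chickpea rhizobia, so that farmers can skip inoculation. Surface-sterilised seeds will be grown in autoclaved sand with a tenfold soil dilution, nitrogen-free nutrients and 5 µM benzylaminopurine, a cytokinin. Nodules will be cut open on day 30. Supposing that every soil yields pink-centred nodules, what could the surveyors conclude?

**Solution**

The survey infers a producer from one signature, under conditions in which other producers haven't been excluded. Whatever they contribute will be assigned to the expected source. Pink colour matches the lipid profile, rhizobia the people, and the hormone the dog. Fields without rhizobia could thus test positive and go without the inoculant they need. The cases share only their logic, and here the independent evidence comes from microscopy instead of DNA.

Cytokinin-induced chickpea pseudonodules can mature with pink centres and peripheral vascular bundles while containing no rhizobia, so this result would clear no field. Embed the structures, including pink ones, in 3% agarose, cut central 100 µm sections, and stain with 0.05% toluidine blue at pH 4.4. Compare them with sections from hormone-only plants and inoculated solvent-treated plants. Record a soil as positive when its nodules show enlarged central cells with dark purple contents.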